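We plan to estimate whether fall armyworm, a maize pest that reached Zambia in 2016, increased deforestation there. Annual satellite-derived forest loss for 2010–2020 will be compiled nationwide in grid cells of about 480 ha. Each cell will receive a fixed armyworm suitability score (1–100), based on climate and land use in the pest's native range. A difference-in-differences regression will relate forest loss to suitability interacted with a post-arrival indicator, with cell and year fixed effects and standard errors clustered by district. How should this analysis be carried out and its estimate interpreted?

I start with the pest, which the score never observes. Suitability becomes infestation only where moths find maize, and infestation becomes crop loss depending on rain and control. Farmers may then clear land, make charcoal, take wage work or migrate. Satellites capture clearing but miss much selective charcoal cutting, while cutting in other cells can contaminate my comparison. These leaks probably shrink the estimate.

Next I ask what else enters that number. Suitability is built from climate and land use, which also predict drought exposure and agricultural expansion. Zambia had severe, regionally uneven droughts in 2015–16 and 2018–19, and hydropower shortages raised charcoal demand. Fixed effects remove neither regional shocks nor the curving trajectories of frontiers that accelerate and then run out of forest. These forces need only rival an indirect, diluted pest effect, which is quite plausible. Finally, satellite loss detection improved during the decade, potentially unevenly across woodland types.

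I would therefore fit an event study on initially forested cells, treating 2017 as the first exposed harvest. I would add province-by-year effects, flexible current and lagged weather terms, and baseline forest, cropland and market access interacted with year, retaining district clustering. I would also check placebo dates, a consistently processed forest product, and whether suitability predicts recorded infestation.

The original coefficient measures extra post-arrival annual loss per suitability point, and probably mixes pest effects with other drivers. I would attribute it to armyworm only if it survives these checks, and even then as a relative effect, not a national total.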